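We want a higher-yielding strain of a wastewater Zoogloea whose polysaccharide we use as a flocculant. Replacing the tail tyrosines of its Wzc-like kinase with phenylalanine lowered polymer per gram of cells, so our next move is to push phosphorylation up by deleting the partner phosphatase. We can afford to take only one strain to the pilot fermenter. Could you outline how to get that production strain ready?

Establish which way to push before booking the fermenter, because that deletion could lower your yield. Tail tyrosine hydroxyls can bind adjacent kinase subunits. Phenylalanine can disrupt this contact just as phosphate does, so your poor producer may already be showing you what extra phosphorylation would do.

Starting from the parent with its normal tail, make three strains: the catalytic Walker A lysine changed to alanine, the phosphatase deleted, and both together. Retain the kinase protein, which export may need. Measure polymer per biomass in replicate flasks.

If kinase inactivation beats the parent and phosphatase deletion trails it, advance the inactive kinase. If the order reverses, advance your deletion. Either is possible, since the misleading mimic is documented in only one organism. If both trail, advance neither until you have examined cycling, protein loss and nucleotide binding.

The double mutant should yield like the inactive kinase and lack the phosphotyrosine seen in the phosphatase deletion. Blot for kinase abundance too, but do not reject a good producer because its kinase is scarce.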